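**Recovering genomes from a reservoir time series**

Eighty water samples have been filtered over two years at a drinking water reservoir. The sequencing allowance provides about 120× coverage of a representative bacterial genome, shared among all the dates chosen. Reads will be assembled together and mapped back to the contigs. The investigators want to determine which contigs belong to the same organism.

Bin all 80 dates with a multinomial mixture of raw counts. If you must use a coverage-based binner, sequence only 10–20 contrasting dates at 6–12× and keep their coverages separate.

To see why, suppose contig i belongs to genome k. Its read count on date j, x_ij, is approximately Poisson with mean b_i c_kj. Here b_i captures length and biases shared across dates, while c_kj captures abundance and library size.

A Poisson count's relative noise is one over the square root of its mean. Deep samples therefore give stable, roughly Gaussian log coverages, as CONCOCT assumes. At 1.5× per date, rarer genomes often yield zeros on short contigs, and the logarithm depends heavily on the added pseudocount.

Instead, condition on the contig's total. The counts become multinomial with probabilities a_kj = c_kj / Σ_j c_kj. The factor b_i cancels, zeros need no adjustment, and each date adds a contrast. With mixing weights π_k, the likelihood is L ∝ ∏_i Σ_k π_k ∏_j a_kj^x_ij. Maximize it as follows.

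1. Tabulate counts for the N contigs exceeding about 1 kb across the P dates.
2. Seed K clusters from the top 10–30% of contigs by read count, using hierarchical clustering on cosine distance.
3. Apply Bayes' rule in log space to obtain normalized memberships, q_ik ∝ π_k ∏_j a_kj^x_ij.
4. Re-estimate π_k ∝ Σ_i q_ik and a_kj ∝ Σ_i q_ik x_ij, scaling each distribution to sum to one.
5. Iterate steps 3 and 4 to convergence, and assign contigs by their highest membership.
6. Refit for different K and minimize BIC = −2 log L + K(P+1) log N.
7. Verify the bins with single-copy genes and reference taxonomy.

Genomes with proportional abundances have identical a_kj and cannot be distinguished, and strains separate only partly.

In practice, reports of the advantage are mixed. Simulate your 120× across 5, 10, 20, 40 and 80 dates, and let each binner's precision, recall and adjusted Rand index settle the design.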